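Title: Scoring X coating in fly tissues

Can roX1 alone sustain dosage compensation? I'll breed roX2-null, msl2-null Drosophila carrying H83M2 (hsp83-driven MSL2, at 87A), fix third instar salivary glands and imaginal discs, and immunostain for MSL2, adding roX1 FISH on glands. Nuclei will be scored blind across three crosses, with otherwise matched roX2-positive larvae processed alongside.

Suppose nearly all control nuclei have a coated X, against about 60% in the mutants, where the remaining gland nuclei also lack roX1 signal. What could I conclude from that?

My antibody reports MSL2 concentrated on the X, which requires both the protein and a roX RNA. A blank nucleus could therefore lack either. If roX1 alone always sufficed here, I would expect the mutants to look like the controls, so I need to ask what else could blank 40% of nuclei.

Could chromatin at 87A silence H83M2 in patches? Cells without MSL2 would lose both coating and roX1, exactly as observed. But the controls carry the same insertion and also have no endogenous MSL2, so they should be equally patchy. Silencing would have to affect about 40% of cells, and the controls limit it to a few percent. Silencing that appears only when roX2 is removed is conceivable but unlikely. Those controls also argue against poor antibody penetration, and I would compare like sexes, since H83M2 drives coating in females too.

Does the missing roX1 signal tell me the cause? FISH detects accumulated RNA, and the MSL complex both promotes roX1 transcription and stabilises the transcript. Failure to switch on roX1 would prevent coating, but failed assembly would also deplete roX1. That dependence is strong enough that the two absences can't tell me which came first.

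I could conclude that the mosaicism is real and, given matched backgrounds, results from losing roX2. With MSL2 supplied by H83M2, roX1 alone supports X coating in about 60% of nuclei, but fails to establish or maintain it in the rest, whereas having roX2 makes coating nearly universal. That fits a self-reinforcing roX1 and MSL loop that sometimes fails, without proving it. I would keep the claim to this background, since roX2-null males with native msl2 are viable and compensate well. Showing that the coated cells are fully compensated would need X-linked expression measurements.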